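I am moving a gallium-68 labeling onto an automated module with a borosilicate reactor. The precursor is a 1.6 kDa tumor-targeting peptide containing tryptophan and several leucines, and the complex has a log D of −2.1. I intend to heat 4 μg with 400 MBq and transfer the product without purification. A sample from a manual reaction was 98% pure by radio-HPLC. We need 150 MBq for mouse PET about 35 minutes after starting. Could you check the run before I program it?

Fit a silanized reactor and plan on roughly three times as much peptide. With only a few micrograms of a peptide like yours, untreated glass can hold back more than four fifths of the product. A log D of −2.1 does not protect you, because a water-loving complex can still stick through its hydrophobic side chains. HPLC sees only what stayed dissolved, and generic surface binding capacities can understate the loss twofold or more.

Usable activity is starting activity × recovery × radiochemical purity × decay factor. Until you have measured recovery, budget on less than 400 × 0.2 × 0.98 × 0.70, or about 55 MBq.

1. Run 4, 12 and 25 μg in silanized reactors with your real volume, heating and transfer program. Include an untreated reactor for comparison.
2. Assay the delivered liquid, drained reactor and transfer line. Recovery is delivered activity, corrected back to the start time, divided by starting activity.
3. Calculate molar activity in GBq/μmol as MBq divided by nmol, where nmol = 1000 × μg / molecular weight. For you, 12 μg is 7.5 nmol, so 400 MBq gives about 53 GBq/μmol. If you need a higher value, raise the activity before cutting the peptide.
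4. Measure biodistribution at several molar activities, recording the peptide mass each mouse receives. Extra peptide need not spoil the images. Tumor uptake can peak at an intermediate value, probably because some carrier occupies sites elsewhere in the body while an excess competes in the tumor.
5. Select a mass that gives repeatable recovery within the useful range, and confirm it in a full-activity run.

The size of this loss rests on thin evidence, and the gain from silanization and carrier is not well quantified, so let your assays decide. If the untreated reactor already drains nearly clean, keep it.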